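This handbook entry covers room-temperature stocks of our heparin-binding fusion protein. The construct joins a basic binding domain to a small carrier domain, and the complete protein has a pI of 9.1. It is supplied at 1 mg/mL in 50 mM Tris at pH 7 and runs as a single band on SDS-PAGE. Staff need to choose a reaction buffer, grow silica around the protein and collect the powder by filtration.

1. Check the whole protein's pI. Acidic or near-neutral proteins can yield almost no powder in Tris, even with a basic domain attached. At 9.1, this fusion is basic overall, so keep the standard Tris buffer.
2. Add prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mL. After one hour, spin at 14,500 × g, wash with water and assay both liquids, because this routine check confirms capture cheaply.
3. Scale up in Tris, collect on 0.7 μm glass fibre and assay the filtrate for losses. Wash, then dry for 24–48 hours for storage.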